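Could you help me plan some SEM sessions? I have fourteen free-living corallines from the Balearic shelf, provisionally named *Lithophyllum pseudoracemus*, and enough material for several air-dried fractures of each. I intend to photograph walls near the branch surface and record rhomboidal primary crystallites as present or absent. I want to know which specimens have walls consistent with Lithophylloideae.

Allow time to look deeper before entering any absence. In this species and *L. racemus* from the Mediterranean, an individual with orderly rhomboidal plates in its hypothallus shows irregular crystallites in its perithallus, and often in its epithallus too. Surface pictures alone could miss the trait.

Spend the first session checking that contrast, since findings vary among laboratories. Take a few identified specimens and capture walls between adjacent filaments in all three tissues, keeping fracture and magnification constant. Score coded images and compare the frequency of distinct rhomboids by tissue.

Then work through your fourteen, starting with epithallial and meristem walls. Judge the outer crystallites face-on, because plate edges mimic rods. Clear rhomboids with radial rods further in support the subfamily.

For ambiguous specimens, the hypothallus is worth trying, though a gain in classification accuracy isn't established. Find an old conceptacle, move to the prostrate cells growing over it, and search for plates about 0.3–0.4 µm across. Write the tissue beside every score, and compare specimens only within that tissue.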